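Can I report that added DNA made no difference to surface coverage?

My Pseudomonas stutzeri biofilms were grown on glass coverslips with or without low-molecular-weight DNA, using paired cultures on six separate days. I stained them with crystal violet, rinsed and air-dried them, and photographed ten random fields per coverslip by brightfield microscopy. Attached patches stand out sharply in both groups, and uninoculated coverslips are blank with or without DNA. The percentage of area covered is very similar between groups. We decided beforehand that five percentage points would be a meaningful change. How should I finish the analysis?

Best answer: You can finish with a standard paired analysis of the images you have.

There is a reason to hesitate over some matching crystal violet results. When the stain is extracted into ethanol and the liquid is measured, a DNA-treated biofilm may keep more of its dye than a control does. A real difference then stays on the glass, and the same vessels need another elution in 10% acetic acid to uncover it.

You photographed the stain where it bound, though. Your measurement involves no extraction, so unequal release cannot affect it, and an acid elution would add nothing to your coverage estimate. Proceed as follows.

1. Confirm that illumination, exposure and magnification were consistent, and apply the same background correction throughout.
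2. Use one thresholding rule for all images. With the group labels hidden, overlay some masks on the originals to check that they follow the patch edges.
3. Calculate coverage for each field as 100 × stained pixels / total pixels.
4. Average the fields to obtain one value per condition per day. Fields on a coverslip are subsamples, so you have six independent pairs.
5. Subtract control coverage from treated coverage for each day, and plot the differences to check for anything unusual.
6. Calculate the 95% confidence interval as the mean difference ± 2.571 × s / √6, where s is the standard deviation of the six differences.
7. Compare the interval with your chosen margin. If it lies wholly between −5 and +5 percentage points, report that DNA produced no meaningful change in coverage under these conditions. If it crosses either boundary, say that a meaningful change has not been ruled out.

Give the mean difference and its interval, and show the paired points. Keep the conclusion about area covered, as you have phrased it, since these images do not measure thickness or cell number.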